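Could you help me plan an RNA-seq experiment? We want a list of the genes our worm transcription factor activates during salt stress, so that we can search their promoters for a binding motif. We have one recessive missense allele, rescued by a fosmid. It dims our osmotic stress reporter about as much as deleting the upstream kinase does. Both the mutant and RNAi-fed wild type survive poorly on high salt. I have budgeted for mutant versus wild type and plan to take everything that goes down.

That list could include many genes that never need your factor for their expression. If the kinase normally converts it from a repressor to an activator, your substitution may lock it in the repressing state, lowering transcripts that a deletion would leave alone. Such an allele can be recessive and rescuable, and can match RNAi in survival.

1. Before ordering libraries, feed the mutant and wild type either RNAi against the factor or empty vector. Confirm knockdown, and record the reporter and survival separately. A mutant that regains fluorescence makes an actively interfering protein and cannot stand in for a null.
2. Make two independent deletions. Harmful activity is confirmed if the missense allele, both homozygous and over a deletion, is more severe than the homozygous deletion.
3. Sequence wild type and both deletions on normal and high salt. Fit expression ~ genotype + salt + genotype:salt, and take genes that lose induction in both deletions for your motif search.
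4. If funds allow, add the kinase null and the kinase/factor double null. Genes whose low basal expression recovers in the double are candidates for repression by the unsignaled factor.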